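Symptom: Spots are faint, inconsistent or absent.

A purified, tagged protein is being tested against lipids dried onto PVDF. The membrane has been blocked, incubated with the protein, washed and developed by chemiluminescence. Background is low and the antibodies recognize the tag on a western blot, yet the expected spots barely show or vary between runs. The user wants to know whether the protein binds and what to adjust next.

**Change the order first.** A membrane that meets blocker before test protein can lose some or all of its signal, possibly because the lipid head groups become covered. Spot a new membrane and dry it for 30–60 minutes. Mix the protein at 1–5 µg/mL into 5% skimmed milk or 3% BSA in PBS with 0.1% Tween 20. Lay the dry membrane directly in this solution overnight at 4°C, or for 1.5 hours at room temperature, then wash and develop normally. The blocker is so abundant that it still coats the bare surface.

**Replace old buffer.** Make the blocking solution on the day, because stale solution can cause failure.

**If spots remain weak, use more concentrated lipid.** Bigger drops mostly spread wider, additional protein invites background and false signals, and longer incubation is unlikely to help much.

**Verify the fix.** Support for it comes from few lipid–protein pairs, so process strips both ways with identical protein incubation times and a shared exposure. Include a known binding pair, solvent, nonbinding lipids and an unrelated protein with the same tag. Confirm unexpected binding by microscale thermophoresis.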